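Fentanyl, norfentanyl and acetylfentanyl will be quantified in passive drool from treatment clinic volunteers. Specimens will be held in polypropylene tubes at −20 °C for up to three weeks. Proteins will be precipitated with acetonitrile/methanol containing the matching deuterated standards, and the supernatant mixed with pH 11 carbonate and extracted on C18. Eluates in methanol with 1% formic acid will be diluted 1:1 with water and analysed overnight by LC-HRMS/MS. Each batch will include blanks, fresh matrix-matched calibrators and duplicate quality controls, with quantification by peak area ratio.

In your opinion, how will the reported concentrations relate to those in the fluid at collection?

The deuterated standards are added only after storage, so they cannot correct for anything lost between collection and thawing. For such loss to matter, the drugs would have to degrade or stick to the tube in appreciable amounts. Neither is likely here. These compounds are stable amides without the labile esters that trouble heroin or cocaine measurements, three weeks at −20 °C is mild storage, and adsorption to polypropylene from protein-containing oral fluid should be small. Passive drool also avoids losses to a collection pad and dilution by buffer.

From precipitation onwards, each analyte travels with its matching standard, so incomplete recovery and ion suppression largely cancel in the area ratio. Brief exposure to pH 11 and a night in acidified aqueous methanol should do little harm, and the fresh matrix-matched calibrators undergo the same treatment.

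Reported concentrations within the calibrated range should therefore closely match those at collection, within ordinary analytical error of roughly 15%, with no meaningful systematic bias for any of the three compounds.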